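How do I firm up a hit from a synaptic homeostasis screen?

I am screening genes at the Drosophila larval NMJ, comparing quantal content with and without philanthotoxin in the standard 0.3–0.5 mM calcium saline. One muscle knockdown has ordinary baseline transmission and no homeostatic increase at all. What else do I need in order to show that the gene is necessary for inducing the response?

Most people would add larvae and a second RNAi line. That checks reproducibility and specificity, but keeps the condition that may be misleading you. Some synapses induce potentiation normally and just cannot express it in low calcium, even when the affected gene acts in muscle.

Spend your next recordings on 1.5 mM calcium, which is roughly physiological. Run knockdown and control, each with and without toxin, and leave magnesium alone. Use two-electrode voltage clamp, since big potentials add nonlinearly. Take mean EPSC divided by mean mEPSC as quantal content, and compare treated with untreated within each genotype. Half-sized minis call for twice the quanta. Look at baseline release again too, as a deficit may only emerge now.

Next, give the toxin at 0.3 mM, swap to 1.5 mM and record straight away, because induction needs only seconds to minutes. Complete compensation argues that induction worked and expression is calcium-sensitive.

Don't assume recovery. The evidence for it comes from one endosomal pathway, and other mutants fail at high calcium too. If yours does while controls compensate, write "required across the tested range" and leave the stage open.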